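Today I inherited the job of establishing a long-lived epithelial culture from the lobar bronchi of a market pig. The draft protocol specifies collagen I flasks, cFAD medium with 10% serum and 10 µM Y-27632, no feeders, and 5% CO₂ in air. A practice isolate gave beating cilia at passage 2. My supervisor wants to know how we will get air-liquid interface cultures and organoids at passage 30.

Early cilia tell me little about passage 30, and the line needing revision is "in air." After long expansion at ambient oxygen, these cells still grow and stain normally, but their monolayers and organoids nearly always disintegrate during differentiation, whichever oxygen level they then receive. I will put the flasks at 2% O₂, 5% CO₂ and balance nitrogen from the first day. Inserts and organoids will differentiate in ambient oxygen, keeping the inhibitor. Replication is limited, so I must check this donor myself with three-week differentiations at the target passage.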